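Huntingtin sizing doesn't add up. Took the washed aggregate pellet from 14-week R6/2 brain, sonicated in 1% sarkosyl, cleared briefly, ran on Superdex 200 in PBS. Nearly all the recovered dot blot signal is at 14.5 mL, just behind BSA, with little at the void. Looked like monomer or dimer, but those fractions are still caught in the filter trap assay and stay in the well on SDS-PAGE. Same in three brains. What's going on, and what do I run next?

My best bet is that these are still large aggregates, and 14.5 mL is where your sarkosyl micelles elute. In plain PBS, aggregates can stick to the column, apparently until the detergent band passes and carries them off, so their position says nothing about size. Prions can behave this way, though not consistently between labs, so check it for huntingtin. Trust the filter trap and gel, since monomer or dimer would pass through one and enter the other.

Less likely, small species run with the detergent and aggregate after collection, although a washed pellet should contain little monomer and SDS resistance usually takes time to develop.

I would run these in order:

- Spin the load and a freshly collected peak fraction at 100,000 g for an hour, then blot supernatants and pellets. If both pellet, the material was large all along. If only the fraction does, suspect reassembly and analyse fractions immediately, with detergent present. Negative stain EM can confirm fibril fragments.
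- Inject 1% sarkosyl alone on a clean column and follow 214 nm or refractive index to see whether it peaks at 14.5 mL. Repeat straight after a brain run and blot the fractions. Huntingtin in that blank shows that detergent is releasing stuck material.
- Rerun with 0.5 to 1% sarkosyl in the running buffer at room temperature. If sticking is the cause, the signal should move towards the void, though the largest pieces may stay on the inlet filter.

For real sizes, switch methods, because Superdex 200 cannot resolve fibril fragments. Try a 10 to 50% sucrose gradient with sarkosyl throughout, starting at about 200,000 g for two hours, and filter trap every fraction plus the pellet. Run monomer and size standards alongside, located by dot blot or gel. AGERA or SDD-AGE on 1 to 1.5% agarose with 0.1% SDS is quicker for comparing brains. Keep sonication identical, since it sets the fragment sizes.

Include an input dilution series on your blots, as the peak may be a small share of what you loaded, and clean the column with 0.5 M NaOH between brains.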